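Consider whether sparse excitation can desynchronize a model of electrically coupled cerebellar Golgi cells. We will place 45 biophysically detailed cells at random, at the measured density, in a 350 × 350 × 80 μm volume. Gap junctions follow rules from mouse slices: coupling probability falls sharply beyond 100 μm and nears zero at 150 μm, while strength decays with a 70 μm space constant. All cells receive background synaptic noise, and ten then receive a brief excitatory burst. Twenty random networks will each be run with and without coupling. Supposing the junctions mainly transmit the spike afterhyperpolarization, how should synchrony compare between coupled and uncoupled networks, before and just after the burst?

I picture one Golgi cell firing rhythmically, jostled by noise. Whenever a coupled neighbour fires, it feels a tiny depolarization followed by a longer hyperpolarization. If both fire at similar rates and nearly together, they recover together, which helps keep them aligned. Then the burst makes ten cells fire out of turn. My cell receives their afterhyperpolarizations and is delayed or skips a cycle, while its neighbours, with different connections, are delayed by different amounts. Their phases scatter.

I wonder whether cells at the edge have too few partners for this. The slab is five space constants wide, and I roughly estimate ten to twenty cells within coupling range of a typical cell, with fewer at corners. Edge losses would have to fragment the network to change the outcome. Here they should mainly add to the uneven coupling that scatters the phases.

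I therefore expect coupled networks to be clearly more synchronous before the burst. After the brief shared evoked response, their synchrony should fall towards the uncoupled level and then gradually recover, with the depth depending on burst phase and wiring. Uncoupled networks should stay near chance, apart from transient alignment of the ten stimulated cells.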